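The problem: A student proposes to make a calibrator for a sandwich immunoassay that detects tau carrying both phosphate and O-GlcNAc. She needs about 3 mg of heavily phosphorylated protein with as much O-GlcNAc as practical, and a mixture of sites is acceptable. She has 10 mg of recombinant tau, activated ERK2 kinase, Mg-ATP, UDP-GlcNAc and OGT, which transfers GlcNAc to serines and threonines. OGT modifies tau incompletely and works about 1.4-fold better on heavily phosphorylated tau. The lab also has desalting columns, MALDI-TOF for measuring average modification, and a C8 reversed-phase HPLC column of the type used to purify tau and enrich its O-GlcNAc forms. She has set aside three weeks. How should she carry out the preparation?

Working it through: The tempting order is ERK2 first and OGT second, to collect the 1.4-fold advantage. Glycosylation will be incomplete either way, however, so the final sugar content also depends on enrichment, and the two orders put very different material on the C8 column.

GlcNAc changes the retention of a protein as large as tau only slightly. With otherwise uniform tau, that shift can be used. Heavy phosphorylation produces many species differing in phosphate number and position, each with its own retention, and their spread could easily bury the shift from the sugar. It would also blur the MALDI readings used to choose fractions, since five phosphates weigh about as much as two GlcNAcs. This loss of resolution is a prediction, but a likely one.

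For illustration, if 30% of plain tau became glycosylated, prior phosphorylation might raise that to about 42%, with little further enrichment available. Collecting the best third or so of the unphosphorylated material could do considerably better, and having 10 mg to make 3 mg allows such a cut.

Glycosylating first might obstruct ERK2, but a few sugars should occupy little of tau's large set of proline-directed sites, and a mixture is acceptable. Solvent exposure is also a minor objection, because tau is intrinsically disordered and is routinely purified this way. Neither outweighs the enrichment, so glycosylation first is probably the better route.

The student should spend the first week treating the tau with OGT and excess UDP-GlcNAc until the average mass stops rising. In the second, she should separate it on C8 with a shallow gradient, read the fractions by MALDI-TOF and pool the richest 4 mg or so, allowing for later losses. Poorer fractions can go through OGT again if the pool is short. In the third, she should dry and redissolve the pool, record its mass, and phosphorylate with ERK2 and Mg-ATP to a plateau. Heating and centrifuging away the kinase, then desalting, should leave about 3 mg of doubly modified calibrator.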